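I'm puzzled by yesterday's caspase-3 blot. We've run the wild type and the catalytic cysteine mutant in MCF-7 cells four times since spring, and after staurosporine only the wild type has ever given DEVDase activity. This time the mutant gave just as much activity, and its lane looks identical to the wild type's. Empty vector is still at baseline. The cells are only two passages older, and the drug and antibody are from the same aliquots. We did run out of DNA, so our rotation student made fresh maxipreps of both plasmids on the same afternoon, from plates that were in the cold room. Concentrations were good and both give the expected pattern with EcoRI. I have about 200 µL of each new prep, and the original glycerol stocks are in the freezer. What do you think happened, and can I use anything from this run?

I think the new mutant prep contains wild-type plasmid, probably from a mislabelled plate or a mix-up during the parallel preps. EcoRI wouldn't distinguish a point mutant unless the mutation changed a site. MCF-7 cells lack caspase-3 and your empty vector is at baseline, so the activity is coming from the transfected DNA. A simple swap doesn't fit, because the wild type would then be inactive.

Sequence both new preps across the catalytic cysteine codon, and inspect the traces for double peaks. Wild-type sequence in the mutant tube settles it, while mixed peaks mean contamination. If it's cleanly mutant, the likely slip is wild-type DNA or lysate being used twice, so repeat from the transfection.

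Meanwhile, streak both glycerol stocks on fresh plates, prep from single colonies and sequence before use. Set the suspect tube aside and retire the cold room plates. Sequencing every new maxiprep is a good habit for the student to pick up, since this is an easy mistake for anyone.

The wild-type and empty vector data are usable once that prep checks out, as is the remaining wild-type DNA. Exclude the mutant data, record why, and don't count this as a fifth replicate of the comparison. Your four earlier runs still stand.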